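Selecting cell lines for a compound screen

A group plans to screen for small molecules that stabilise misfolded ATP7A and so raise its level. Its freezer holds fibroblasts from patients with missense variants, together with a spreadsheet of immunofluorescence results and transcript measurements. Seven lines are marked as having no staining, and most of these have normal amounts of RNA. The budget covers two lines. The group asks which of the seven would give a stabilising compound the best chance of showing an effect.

Picking the two darkest lines could commit the whole screen to cells that have no shortage of ATP7A. The endogenous protein stands out in images because it accumulates in the trans-Golgi network (TGN), and a variant that cannot accumulate there may look blank at normal abundance. Where transcript is normal, this should be suspected ahead of degradation. Candidates must therefore be chosen by measured protein level.

First, stain each line with a Golgi marker after chelation with bathocuproine disulphonate and, separately, after copper loading. Use healthy and ATP7A-deleted cells as references. Golgi staining that clears with copper shows regulated trafficking, while persistent staining shows trapping. Lines that remain blank are still unclassified.

Second, and most importantly, put every unclassified line on a Western blot with the same references and equal loading. Remove those with a normal band from the shortlist. Their defect is failure to concentrate in the TGN, which makes them material for trafficking studies.

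Third, for lines with little or no band, both quantify the transcript and sequence RT-PCR products covering the altered exon. Exclude those whose message is scarce or largely mis-spliced, since a protein stabiliser will not repair RNA. A normal RNA total does not rule out exon skipping.

Fourth, grow the remaining lines at 30 °C and 37 °C and compare them on a single blot. Favour those that gain protein in the cooler culture, which supports a folding defect.

Finally, express each finalist's cDNA in yeast lacking Ccc2, verify expression, and test growth with limited iron. Rescue suggests that the protein is worth stabilising, although it does not demonstrate activity in patient cells.

Truly unstable variants may be a minority of the unstained lines. Too few have been characterised to predict the yield, so finish the blots before ordering compounds, and be prepared to find fewer than two.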